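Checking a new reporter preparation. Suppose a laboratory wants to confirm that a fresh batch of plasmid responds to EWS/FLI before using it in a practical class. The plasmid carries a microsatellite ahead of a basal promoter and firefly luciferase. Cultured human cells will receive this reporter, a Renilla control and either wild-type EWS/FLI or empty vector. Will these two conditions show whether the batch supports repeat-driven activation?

An isolated repeat can mislead when it is used to judge low-complexity-domain mutants. Such a mutant can look nearly dead there, match wild type on the native promoter and be only partly active in sarcoma cells, so mutant screens need both reporters. Here the only activator is wild type, which activates isolated repeats well, and the usual design is sound. Divide firefly by Renilla in each well, then divide the wild-type ratio by the empty-vector ratio. Accept the batch if replicate wells show clear induction.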